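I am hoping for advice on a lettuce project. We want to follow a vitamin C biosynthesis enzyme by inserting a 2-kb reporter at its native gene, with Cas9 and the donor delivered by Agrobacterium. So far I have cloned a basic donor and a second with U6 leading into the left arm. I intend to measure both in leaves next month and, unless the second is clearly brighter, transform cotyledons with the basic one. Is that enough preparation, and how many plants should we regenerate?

A tie would tempt you to conclude that a donor promoter is useless, although it would only count against U6 in that position and direction. The same promoter at the opposite end can raise knock-in severalfold. With the basic donor, you could regenerate a hundred plants and recover nothing.

First, add a matched donor with U6 beyond the right arm, pointing back toward the insert. This is the most important change. In all three constructs, place guide sites around the whole module so it is cut out of the T-DNA. Keep U6 for now. Polymerase III may stop early, but the purpose is to open the donor duplex, which may not take a full transcript.

Second, infiltrate leaves using an intron-containing, in-frame reporter and the same nuclease and guides throughout. At two days, calculate each donor's activity divided by the basic donor's. Run at least three independent experiments and take the best forward. If you cannot get the assay working, use the right-end reverse donor. That default rests on slim evidence, and lettuce could differ. The mechanism is also unconfirmed, so include an inactive-promoter control if you want to attribute a gain to transcription.

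Third, consider the staggered-cutting nuclease vCas9 and donor tethering. To tether, flank the donor with piggyBac terminal repeats and attach integration-defective piggyBac transposase to the C-terminus of Cas9, since the N-terminal fusion cuts poorly. Expect the combined benefit to be well below the product of the individual gains.

Fourth, regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one knock-in at frequency p. Assuming 3% means about 100 plants, and assuming 9% means 32.

Finally, sequence across both junctions using primers outside the arms, establish that the insert is complete, and check that it segregates in the next generation.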